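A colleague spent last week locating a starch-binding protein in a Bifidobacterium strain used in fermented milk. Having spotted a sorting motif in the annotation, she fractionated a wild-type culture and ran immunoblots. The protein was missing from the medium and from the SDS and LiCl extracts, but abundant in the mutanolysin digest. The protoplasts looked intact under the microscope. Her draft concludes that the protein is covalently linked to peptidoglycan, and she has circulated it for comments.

The experiment shows tight association with the wall, but the conclusion goes further than that. Detergent and salt leave some non-covalent interactions undisturbed, and dissolving the wall releases whatever was stuck to it or caught inside it. Her entire pattern can appear in cells that have no sortase. Intact protoplasts argue against lysis without revealing the type of attachment. How often proteins mimic anchoring is unknown, so she should test this one as follows.

1. She should add a sorting-motif mutant or a strain lacking all sortases. This comparison matters most. Bifidobacteria often carry pilus sortases that would survive a housekeeping deletion, so altering the motif may be easier. A deletion of the target gene will check the antibody.
2. She should collect the medium from each strain and divide the cells into four portions. One receives 0.5% SDS at 25 °C for 90 minutes, one receives 1 M LiCl at 42 °C for one hour, one receives buffer, and one receives mutanolysin in 0.5 M sucrose with protease inhibitors. Either wash can miss a protein that the other removes.
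3. She should load the same cell equivalents throughout, calculated as optical density multiplied by culture volume, and confirm that the washes extract a known non-covalently bound protein.
4. She should read all the fractions side by side. Extra signal in the mutant's medium or washes supports anchoring that depends on the motif or on sortase. A substantial band remaining in the digest does not cancel that evidence.
5. If the mutant looks like its parent, these fractions cannot decide the matter. She could then see whether the protein stays on purified walls after boiling in SDS, or identify the peptidoglycan-linked peptide by mass spectrometry. Chemical analysis alone demonstrates the bond itself.

Until then, the draft should read, "The protein is tightly associated with the wall, as expected for a sortase substrate, but strong non-covalent binding has not been ruled out."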